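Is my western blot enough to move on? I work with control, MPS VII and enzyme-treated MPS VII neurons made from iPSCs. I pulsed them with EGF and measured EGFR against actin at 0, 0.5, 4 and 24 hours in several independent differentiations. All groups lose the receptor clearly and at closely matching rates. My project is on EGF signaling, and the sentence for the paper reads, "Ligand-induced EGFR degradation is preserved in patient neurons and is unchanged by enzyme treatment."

Your sentence is about EGFR alone, and EGFR is what you measured, in the cell type you name. The standard assay is enough.

A single reporter causes trouble when it stands in for receptor degradation generally, or for the whole benefit of a therapy. Storage disease neurons can degrade EGFR while retaining other cargo, such as the lipid-raft receptor CAR, so those broader claims call for receptors with different uptake routes. You make neither claim, and no CAR result could change whether EGFR is degraded.

Go ahead with the usual analysis. For each differentiation, divide EGFR by actin at every harvest, divide that by the same ratio at time zero, and multiply by 100. Make sure the bands lie within the linear range of detection. Plot the three time courses, treating differentiations as your replicates, and give the group differences with confidence intervals so that readers can see how large a change you have excluded. Then keep the sentence as written and get on with your signaling experiments.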